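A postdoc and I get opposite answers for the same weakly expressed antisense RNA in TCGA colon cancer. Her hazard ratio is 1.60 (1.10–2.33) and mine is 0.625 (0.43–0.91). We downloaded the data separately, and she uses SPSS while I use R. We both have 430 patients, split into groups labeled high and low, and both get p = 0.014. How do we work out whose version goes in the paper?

You almost certainly have the same result with opposite reference groups: 1/1.60 is 0.625, and the intervals invert too. SPSS defaults to the last category as reference, while R uses the first, which alphabetically is "high."

- Check your R output. A coefficient named something like "grouplow" means low versus high, so high expression carries the 1.60 hazard.
- Check her Categorical Variable Codings table for the reference group.
- If the references match, compare mean expression in each group, because someone's labels are probably swapped.

Either analysis can go in the paper. Report it explicitly as high versus low, using relevel(factor(group), ref = "low") in R, and confirm the direction on the Kaplan–Meier curves. With such a weakly expressed RNA, also state the cutoff and how you handled zeros.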